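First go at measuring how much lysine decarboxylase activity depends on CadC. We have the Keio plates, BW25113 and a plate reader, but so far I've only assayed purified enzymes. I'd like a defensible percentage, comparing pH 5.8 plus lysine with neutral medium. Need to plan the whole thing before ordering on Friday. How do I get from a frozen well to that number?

Compare BW25113 with the Keio cadC mutant in both media, using the cadA mutant as background. Before ordering, map the cadC construction primers onto the genome to check that the deletion spares the neighbouring cadBA promoter and its CadC binding sites. It should, but damage there would mimic CadC dependence and require a narrower deletion. Scrape the frozen mutant wells onto LB with 25 µg/mL kanamycin, restreak, and confirm each deletion by flanking PCR.

Dilute three independent overnights per strain 1:100 into LB with 100 mM MES, pH 5.8, plus 10 mM lysine, and LB with 100 mM MOPS, pH 7.0. Grow at 37°C with identical aeration to OD600 0.5, then wash and resuspend at OD 1 in 20 mM potassium phosphate, pH 5.8.

Use the Phan assay, ordering TNBS, toluene, pyridoxal phosphate and cadaverine for standards. Permeabilise cells with a drop of chloroform and incubate with 5 mM lysine and 0.1 mM pyridoxal phosphate for 15 minutes at 37°C. To 120 µL, add 120 µL each of 1 M sodium carbonate and 10 mM TNBS. After five minutes at 40°C, extract with 1 mL toluene in a hood, leaving the lysine adduct behind. Read the upper phase at 340 nm in quartz, since toluene attacks polystyrene. Pilot several cell dilutions to find the linear range.

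Calculate cadaverine per minute per OD unit and subtract the cadA background. Percentage dependence is 100 × (1 − mutant/parent), reported with a confidence interval across three separate days. Neutral activity may be near background, in which case report the rates without a percentage.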